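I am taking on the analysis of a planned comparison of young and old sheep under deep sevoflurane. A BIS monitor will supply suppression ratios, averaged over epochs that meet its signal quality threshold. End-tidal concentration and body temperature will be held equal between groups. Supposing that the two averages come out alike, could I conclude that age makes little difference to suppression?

Most people would ask about unequal anesthetic delivery, but matching end-tidal concentrations takes care of that.

I am less comfortable with averaging only what an instrument approves, when the effect itself weakens its input. If near silence gets mistaken for a bad measurement, the strongest responses drop out, and unlike groups leave similar remainders.

Should the older sheep spend longer with flat EEG, they might lose more epochs. I would then report no age effect after removing the evidence for one.

My grounds come from dogs on SedLine, where heavy suppression is sometimes flagged as artifact without movement. It also occurs with few flags, and the pattern varies between anesthetics for no known reason. With another species and monitor, I have only a reason to check, and good signal quality wouldn't prove that a sheep was lightly anesthetized.

Before concluding anything, I'll count the rejected time per animal and examine its raw trace, suppression ratio and muscle activity. Flat stretches with relaxed muscles and acceptable impedance get restored. Then I'll score suppression directly, as 100 × suppressed time / total time, and see whether the ages still agree with those stretches included.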